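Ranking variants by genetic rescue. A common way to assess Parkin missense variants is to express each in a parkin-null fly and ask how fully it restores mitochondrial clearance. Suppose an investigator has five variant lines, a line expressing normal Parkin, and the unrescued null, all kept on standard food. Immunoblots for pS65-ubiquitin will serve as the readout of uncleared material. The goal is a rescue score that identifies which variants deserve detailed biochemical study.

A rescue score is only as good as the gap between its two reference samples, and sample preparation largely determines that gap. In the null, pS65-ubiquitin collects on enlarged, disrupted mitochondria. Crude mitochondrial fractions recover little of this excess, presumably because such organelles sediment unusually, although the mechanism has not been demonstrated. The null then resembles the rescued line, and an inactive variant can pass for a functional one.

The measurement should therefore be made on entire animals disrupted in detergent. Age-matched flies, 5–20 per sample, are bead-beaten in 180 µL of cold RIPA buffer with protease and phosphatase inhibitors. The extract rests on ice for 10 minutes before being cleared at 21,000 × g, and 30 µg is blotted.

With S defined as lane signal divided by total-protein stain, the score is:

Rescue = (S of null − S of variant) / (S of null − S of normal Parkin line).

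Values near one indicate full rescue. Scores are meaningful only when the null stands well above the normal Parkin line and its signal is verified, for example by removal with the deubiquitinase USP2.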